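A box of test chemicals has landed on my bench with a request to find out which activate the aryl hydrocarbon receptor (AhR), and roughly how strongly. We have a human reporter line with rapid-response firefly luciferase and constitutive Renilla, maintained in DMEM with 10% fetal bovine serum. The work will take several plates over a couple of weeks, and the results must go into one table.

My biggest decision is what liquid the cells sit in during dosing. Growth medium is convenient, but DMEM can itself drive an AhR reporter a few hundred times above phosphate-buffered saline (PBS), even when kept dark. Bovine serum cuts that by an amount that changes from run to run. I would be dividing by a large, wandering baseline, so I will take the medium off.

1. I will seed a 96-well plate in normal medium a day ahead.
2. I will dilute chemicals in warm PBS without calcium or magnesium, using a pilot series to choose non-toxic doses below saturation. Every well gets the same solvent, such as 0.1% DMSO.
3. I will lay out vehicle, samples and a known agonist in at least triplicate, each with and without the antagonist CH-223191 at 10 µM.
4. I will aspirate, rinse gently with PBS, add 100 µL per well and incubate for four hours at 37°C.
5. Because cells loosen without calcium, I will inspect attachment before carefully aspirating and lysing.
6. I will calculate fold induction as each well's firefly/Renilla ratio divided by the mean vehicle ratio in the same fluid. Antagonist suppression supports AhR dependence, although a partial block does not rule it out.

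Next I will repeat the important comparisons in pure adult human serum, which also has a low background. The stronger agonist in PBS can become the weaker one in serum, so my table needs a column for each.

I will confirm hits by CYP1A1 mRNA in either fluid. Protein measurements and long exposures need serum, since PBS lacks nutrients and CYP1A1 protein may be undetectable there.

Support for this approach is limited to carcinoma lines and little replication. I will therefore compare vehicle in PBS, human serum and our medium on several days, with and without antagonist, looking for a low, steady signal that barely drops. I will claim neither fine rankings nor effects in people.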